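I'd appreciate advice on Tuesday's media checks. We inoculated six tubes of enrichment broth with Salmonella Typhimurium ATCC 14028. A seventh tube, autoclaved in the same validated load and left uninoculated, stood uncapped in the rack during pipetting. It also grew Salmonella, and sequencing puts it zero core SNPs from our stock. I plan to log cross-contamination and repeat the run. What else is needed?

Your plan is right. A match to this strain leaves origin uncertain when the isolate comes from a patient, food or the environment, because its descendants circulate there too. Your seventh tube held only sterilised broth and stood open beside the culture, so there was no specimen to bring in an outside relative. Log cross-contamination, invalidate the run, and disinfect the bench, rack and pipettes. Repeat with fresh broth and blanks, opening one tube at a time, and review any other work done during that session. No outside source investigation is needed.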